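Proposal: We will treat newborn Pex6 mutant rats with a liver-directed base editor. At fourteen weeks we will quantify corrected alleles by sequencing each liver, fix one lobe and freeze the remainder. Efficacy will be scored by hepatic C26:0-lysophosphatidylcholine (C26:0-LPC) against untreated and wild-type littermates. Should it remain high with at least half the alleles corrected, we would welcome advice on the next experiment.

Review: Poor delivery is the usual suspect, but your contingency already specifies substantial editing. My concern is that a single minor species speaks for a whole pathway. Molecules that share a building block are made and cleared by different routes, so repairing its breakdown needn't lower them all.

In liver-corrected Pex1 mice, hepatic C26:0-LPC can remain at untreated levels for months while total hepatic C26:0 and histology approach normal. The explanation is unknown, and rats may differ. If they don't, you would score a recovered liver as a failure and spend animals on higher doses.

Make the stored tissue your next experiment. Measure total C26:0 after hydrolysis, phytanic and pristanic acids, and C27 bile acid intermediates, and examine histology and the peroxisomal membrane protein ABCD3. If these recover, report liver correction with persistent C26:0-LPC. If they too remain abnormal, suspect inadequate functional correction and revisit the editor or dose.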